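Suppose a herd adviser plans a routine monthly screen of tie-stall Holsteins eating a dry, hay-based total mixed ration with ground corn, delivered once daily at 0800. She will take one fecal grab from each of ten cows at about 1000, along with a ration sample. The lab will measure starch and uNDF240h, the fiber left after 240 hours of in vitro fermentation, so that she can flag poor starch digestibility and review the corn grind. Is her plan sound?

The nutrient being screened is starch, and a convenient grab sample is adequate for that purpose on this kind of ration. Timing becomes a concern for fiber or protein. With once-daily morning feeding, fecal uNDF240h can cycle, and grabs taken 0–4 hours after feeding can underestimate their digestibility. She is measuring neither digestibility, so the standard procedure applies.

1. Collect fresh feces from each cow during the normal visit, avoiding bedding, which would alter the concentrations.
2. Sample the ration as delivered, because the calculation needs the starch and marker content of the same diet.
3. Chill the samples promptly, since microbes continue to break down starch in warm feces.
4. Obtain all results on a dry matter basis, so that differences in moisture do not distort the comparison.
5. Calculate starch digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal starch / diet starch)]. Review the ten cows together, because one animal may not represent the herd.

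The plan is sound, and she should keep the 1000 visit.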